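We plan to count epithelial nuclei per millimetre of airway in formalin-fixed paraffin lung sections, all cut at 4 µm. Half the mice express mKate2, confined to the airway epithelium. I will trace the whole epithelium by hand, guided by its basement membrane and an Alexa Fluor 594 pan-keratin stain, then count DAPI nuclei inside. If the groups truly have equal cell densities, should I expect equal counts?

Thicker sections catch more nuclei, but yours are all cut alike, so that usual concern is covered.

You do have an internal label sharing a colour with a stain, and detectable molecules often persist when the cells containing them have been killed. Indeed, mKate2 can stay fluorescent in paraffin sections, and would be expected to enlarge a thresholded Alexa Fluor 594 area.

To mislead you, though, that extra red must change the quantity recorded. Your reporter lies wholly inside a layer that you will outline in full anyway, and your number comes from DAPI. Some linings may look redder, but they gain no nuclei. Expect equal counts within sampling variation, and trace and count as planned.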